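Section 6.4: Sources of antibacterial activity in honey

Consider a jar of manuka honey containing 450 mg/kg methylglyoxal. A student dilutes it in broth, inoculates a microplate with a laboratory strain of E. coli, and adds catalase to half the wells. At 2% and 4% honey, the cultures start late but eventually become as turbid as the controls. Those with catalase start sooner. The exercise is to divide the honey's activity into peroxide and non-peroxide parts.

Earlier growth does not by itself establish peroxide activity, because catalase can also lessen inhibition by methylglyoxal. Therefore, dilute artificial honey containing 450 mg/kg methylglyoxal identically, with and without catalase. Follow growth for 24 hours, measuring delays against the corresponding broth controls at 10% of untreated maximum blank-corrected OD.

If catalase removes P hours from the honey's delay D, and R hours from the artificial honey's delay, the peroxide share is roughly (P − R)/D to P/D. The remainder is non-peroxide. Because this range is unvalidated, confirm peroxide production directly.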